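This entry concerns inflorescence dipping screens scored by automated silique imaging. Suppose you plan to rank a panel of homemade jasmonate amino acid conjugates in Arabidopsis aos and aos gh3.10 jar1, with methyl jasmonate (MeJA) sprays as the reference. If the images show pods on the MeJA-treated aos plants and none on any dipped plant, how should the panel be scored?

Run jasmonoyl-isoleucine (JA-Ile) through the same dip before scoring any candidate as negative, and include it from the outset in later screens. It is the known active hormone, yet homemade JA-Ile gives essentially no siliques when sprayed on aos, which MeJA rescues reliably. A blank panel may therefore contain active compounds.

1. Match the control to the candidates in vehicle, concentration, dipping procedure and schedule, in each genotype.

2. Confirm that aos can be rescued by spraying 440 µM MeJA in 0.1% Tween-20 every day for two weeks. Isolate these plants, as MeJA is volatile. Expect only weak MeJA rescue in aos gh3.10 jar1, which makes no detectable JA-Ile from supplied jasmonic acid.

3. Compare silique formation on aos given JA-Ile and aos given MeJA. If only MeJA works, the candidates' zeros cannot be interpreted.

4. Do not substitute flower extracts for this comparison. Conjugate-sprayed flowers hold the compound and its metabolites while remaining essentially sterile, and an extract reveals neither the cells reached nor the time of arrival.

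5. Do not rely on more compound. Sprays at 500 µM essentially fail in aos, and at 1 mM both sprays and dips fail in the triple mutant.

6. If JA-Ile fails, consider a pilot on a few plants with JA-Ile of verified potency given another way, for example inside the buds. This is a starting point with no established success, so check for repeatable pod set before scaling up.

Why would the hormone itself fail? Polar, nonvolatile conjugates may not reach the anthers in closed buds while they are responsive, although low potency of the homemade material has not been excluded. The scoring decision is the same under either explanation. Mark every negative candidate inconclusive until it has been tested beside identically delivered JA-Ile that rescues reproducibly.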